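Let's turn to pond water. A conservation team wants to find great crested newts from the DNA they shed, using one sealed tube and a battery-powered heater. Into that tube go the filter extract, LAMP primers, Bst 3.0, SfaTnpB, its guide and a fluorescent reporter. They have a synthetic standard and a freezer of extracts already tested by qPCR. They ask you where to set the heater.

A tube can fluoresce brightly with too little amplicon to show on a gel. Why? Every nuclease you activate goes on cutting reporter after reporter. So you can afford mediocre amplification, but you must keep that enzyme working. Choose a familiar 60 °C and you risk plenty of DNA and no light. Even 55 °C, which SfaTnpB manages by itself, is just your ceiling.

So tell the team to search downward, every two degrees from 54 to 42, using the whole mix and about a thousand copies. What counts is reporter signal over a matching blank.

Have them also add primers, polymerase or both to cleavage reactions containing equal amounts of heat-inactivated amplicon. If signal drops, they dilute the culprit. Then they revisit the cool settings with ever less template, keeping whichever reliably finds the least by a fixed deadline with clean blanks.

I'd expect around 48 °C, though evidence is narrow and doesn't reach below 46. And because cool primers may misbehave, they must check those frozen extracts and DNA from related newts.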